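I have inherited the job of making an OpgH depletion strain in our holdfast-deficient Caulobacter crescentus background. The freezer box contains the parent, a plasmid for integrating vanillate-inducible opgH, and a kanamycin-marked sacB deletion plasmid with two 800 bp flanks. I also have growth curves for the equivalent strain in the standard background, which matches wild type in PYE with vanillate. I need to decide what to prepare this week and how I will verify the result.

Those curves tempt me to use PYE, but they describe a strain that already exists. Construction can fail there even when the finished cells thrive, so I will build mine in M2G. PYE has low osmolarity, and cells with altered glucan synthesis may not withstand transformation and selection in it. That explanation is unproven and the evidence is qualitative, though I could check the medium effect by running PYE alongside.

First I will autoclave agar in water for 1.5% final, let it cool, and add 6.1 mM Na2HPO4, 3.9 mM KH2PO4, 9.3 mM NH4Cl, 0.5 mM MgSO4, 0.5 mM CaCl2, 10 µM FeSO4-EDTA and 0.3% glucose. The broth is the same without agar.

Since I cannot tell which stage is vulnerable, every tube and plate gets M2G with 0.5 mM vanillate, including the recovery broth. Minimal medium will not keep depleted cells alive without inducer.

Working at 30°C, I will install the inducible copy, introduce the deletion plasmid, and select on kanamycin. Then I will grow integrants without kanamycin, counterselect on sucrose, and patch for marker loss. I am budgeting three to five days per plating, depending on colony size.

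Next I will test about 24 sucrose-resistant, kanamycin-sensitive clones with primers beyond both flanks. The chance of missing a deletion of frequency f in n independent clones is (1−f)^n, so an empty screen would put f below about 12%. In that case I will recheck my media and complementation before picking more.

To verify candidates, I will spot dilutions with and without vanillate and examine the cells. They should look normal when induced and bulge near the stalked pole about five hours after washing into plain PYE, or later in M2G.

The verified strain can grow in either medium with vanillate. My freezer record will say to return to M2G before adding any construct.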